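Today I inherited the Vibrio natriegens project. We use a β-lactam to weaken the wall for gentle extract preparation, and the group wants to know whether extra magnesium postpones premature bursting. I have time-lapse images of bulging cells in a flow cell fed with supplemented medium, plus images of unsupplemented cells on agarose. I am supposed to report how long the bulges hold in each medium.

I first need an unsupplemented run in that flow cell, with identical pumping, antibiotic and medium change. Mild flow alone can shed bulges, which then cease growing and survive, so the agarose comparison could flatter magnesium.

Whenever a bulge separates or drifts independently, I will log detachment as an outcome competing with bursting and follow the body separately. Each medium gets a detached fraction and lifetimes both including and excluding those bulges. The evidence is limited and comes from E. coli, so I will check whether ours actually separate and stop enlarging.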